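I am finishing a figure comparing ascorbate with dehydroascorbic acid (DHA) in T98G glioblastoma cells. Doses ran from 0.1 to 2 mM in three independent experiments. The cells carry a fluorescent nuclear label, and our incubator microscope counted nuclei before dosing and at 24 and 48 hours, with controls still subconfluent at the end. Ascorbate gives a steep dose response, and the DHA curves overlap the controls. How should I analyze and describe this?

You can analyze these as ordinary dose-response data and accept the flat DHA curve. Such a curve needs a second readout when it comes from an esterase substrate such as 4-methylumbelliferyl heptanoate, because total enzyme activity can stay level despite there being fewer cells. Your microscope counted nuclei, so you already have cell number.

1. At each time point, calculate 100 × treated count / untreated count, using the control from the same experiment.
2. Average replicate wells within each experiment, then plot the mean and spread of the three independent values.
3. Fit the ascorbate curve and report the concentration that halves cell number relative to control, provided your doses bracket it.
4. Show the DHA points without forcing a sigmoid through them. Give a confidence interval at the top dose so readers can see how large an effect remains possible.

Write that ascorbate reduced cell number, whereas DHA produced no detectable change in T98G cells at up to 2 mM over 48 hours. The data in hand are sufficient for that statement.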